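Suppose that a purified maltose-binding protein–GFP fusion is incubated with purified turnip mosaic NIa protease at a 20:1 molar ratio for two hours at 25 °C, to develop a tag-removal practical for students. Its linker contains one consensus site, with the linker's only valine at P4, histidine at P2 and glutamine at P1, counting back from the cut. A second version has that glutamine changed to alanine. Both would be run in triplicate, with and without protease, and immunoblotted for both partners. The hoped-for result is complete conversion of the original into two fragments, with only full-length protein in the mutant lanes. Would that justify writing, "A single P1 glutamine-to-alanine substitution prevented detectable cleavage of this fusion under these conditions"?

The sentence claims that one substitution removed detectable cleavage, so the question is whether anything else could produce the hoped-for blot.

Besides removing the P1 glutamine, the alanine might allow cutting in a neighbouring register. However, this protease favours Val-X-His-Gln, and the linker has no second valine to supply another P4. Cutting at a poorer site, or within either partner, would also generate smaller products, whereas the stipulated mutant lanes contain only full-length protein. Blotting for both partners makes it unlikely that a cut would be hidden by loss of one fragment.

The partners are also bulky neighbours that could shield the linker, but complete conversion of the original would show that the site is accessible. If the alanine altered that accessibility, the substitution would still be responsible, and the sentence makes no claim about mechanism.

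The protease is itself a protein on the gel. Its catalytic domain, at about 27 kDa, runs near free GFP, and it could be mistaken for a product if it cross-reacted or carried a recognised tag. Such a band would also appear in the mutant lanes with protease, so its absence there would exclude this. The lanes without protease likewise exclude prior breakdown or cleavage by a contaminant of the substrate.

Finally, the mutant might be cut very slowly. At 20 substrates per enzyme, complete conversion requires only about 20 turnovers in two hours, so more enzyme or time might reveal some product. That would undermine a claim of absolute resistance, but "detectable", "this fusion" and "under these conditions" already allow for it.

The hoped-for result, seen across the triplicates, would justify the sentence as written, and the experiment can go ahead as planned.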